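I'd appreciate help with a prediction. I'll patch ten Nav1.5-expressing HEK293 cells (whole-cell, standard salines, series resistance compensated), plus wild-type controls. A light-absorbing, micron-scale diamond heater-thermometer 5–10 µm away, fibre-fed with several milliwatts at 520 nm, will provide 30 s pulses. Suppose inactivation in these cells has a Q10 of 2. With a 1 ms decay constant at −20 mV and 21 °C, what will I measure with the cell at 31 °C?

A Q10 of 2 means that the inactivation rate doubles over a 10 °C rise, so the time constant halves. The cell's temperature should be steady when this is measured, because heat diffuses across 10 µm of water in roughly a millisecond, far less than the 30 s pulse. Temperature does fall steeply with distance from a small heater, so the diamond must be hotter than the cell, but the question specifies 31 °C at the cell itself.

One possible complication is a direct effect of the green light. To distort the prediction appreciably, illumination would have to change gating by tens of percent. Nav1.5 has no chromophore for 520 nm, standard saline barely absorbs there, and HEK293 cells without added dyes or opsins absorb only weakly. The light is also aimed at the diamond, leaving the cell mainly stray illumination. A photochemical effect comparable to the twofold thermal change is therefore unlikely, and recovery of the original decay after each pulse would argue against cumulative photodamage.

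Clamp speed also deserves an estimate, since the warmed current will be faster and probably larger. With roughly 15 pF of capacitance and 1 MΩ of residual series resistance, the membrane settles with a time constant near 15 µs, about thirty times faster than the expected decay. Currents of a few nanoamperes would produce errors of only a few millivolts, and ordinary filtering near 10 kHz would preserve the waveform.

The measured decay constant at −20 mV and 31 °C should be about 0.5 ms, returning to about 1 ms after cooling. The current should also peak earlier and probably somewhat higher, while wild-type cells should show little or no comparable sodium current.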